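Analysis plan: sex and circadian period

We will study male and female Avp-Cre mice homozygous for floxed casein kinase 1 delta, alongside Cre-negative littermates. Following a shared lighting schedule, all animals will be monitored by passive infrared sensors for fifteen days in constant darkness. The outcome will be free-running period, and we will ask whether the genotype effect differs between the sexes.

Extended recording with and without wheels is warranted when testing rhythm persistence in Avp-Bmal1 knockouts. One such line usually loses detectable wheel rhythms late in darkness, and inconsistent results across labs make a local check necessary there. Our deletion is of casein kinase 1 delta, which leaves robust rhythms and lengthens period by just under an hour, detectable on either assay. We will therefore retain the fifteen-day sensor recording, estimate each animal's period by periodogram over identical days, and fit a linear model containing genotype, sex and their interaction.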